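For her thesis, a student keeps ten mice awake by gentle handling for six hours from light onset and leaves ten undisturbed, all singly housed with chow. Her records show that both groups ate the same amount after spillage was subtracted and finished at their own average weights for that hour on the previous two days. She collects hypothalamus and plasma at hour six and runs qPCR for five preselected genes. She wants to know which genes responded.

**1. What would a hasty reading get wrong here?**

It might dismiss her expression changes as hunger simply because the tissue senses energy. That concern applies when enforced waking alters eating or creates a deficit. Mice can lose about 5% of their weight despite free chow, and intake can remain level or more than double. Weight loss calls for fasted mice allowed to sleep, or supplementation, since pair-feeding alone would fall short. Extra eating calls for matched intake or food removal from both groups, with weight still checked. Demanding those measures without reading her records could waste animals and cast doubt on a sound comparison.

**2. Which fact decides whether her two groups are sufficient?**

Her food and weight records show no disturbance. Equal intake alone would not settle the matter, because waking mice may spend more energy on the same ration. However, each group also held its weight against a baseline taken at the same hour, which accounts for the normal daily swing. Neither reason for changing the design is present, so she can use it as it stands. This outcome differs among laboratories, and anyone repeating her work should check those measurements in their own animals.

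**3. How should she analyze and report the data?**

She follows the ordinary procedure.

1. She confirms that amplification efficiencies are close to 100% and that her reference genes are stable.
2. She averages technical replicates, treating the mouse as the experimental unit.
3. She calculates ΔCt = target Ct − mean reference Ct for each mouse.
4. She compares ΔCt between groups with Welch's t-test and applies Holm's correction across the five genes.
5. She calculates ΔΔCt = mean deprived ΔCt − mean control ΔCt, and reports fold change as 2^(−ΔΔCt) with a confidence interval.

She can describe the differences as responses to sleep deprivation by gentle handling. As usual with handling, stress may contribute, so she measures corticosterone in the plasma and reports it alongside.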